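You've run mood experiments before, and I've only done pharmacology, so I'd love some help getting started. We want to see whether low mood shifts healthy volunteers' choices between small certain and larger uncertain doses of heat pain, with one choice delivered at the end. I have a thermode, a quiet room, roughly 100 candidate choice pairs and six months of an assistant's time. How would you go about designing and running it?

I'd run it like a crossover drug trial, with sad and neutral sessions a week apart in counterbalanced order. About 52 completers gives 80% power for a standardised paired effect of 0.4, so recruit 60. Submit ethics now, and allow a month for piloting, four for testing and one for slack. Exclude people with current depression, chronic pain, analgesic use or reduced skin sensation.

Calibrate heat at each visit, before the induction. Use roughly five-second forearm stimuli, rotating sites, to find temperatures rated about 2, 4, 6 and 8 out of 10. Agree a ceiling for your thermode and duration, commonly around 49 to 50 °C for brief pulses, and let people stop at any time. Have them sample each labelled level so they know what they're choosing.

Pilot your 100 pairs on about ten people and keep around 60 that span indifference, varying both probability and intensity. Add a few with an obviously better option as comprehension checks. Explain that one randomly drawn choice will really be delivered, and do all the practice before changing their mood.

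For induction, use about five minutes of sad music with recall of a sad personal memory, against neutral music with recall of a routine day. Validated film clips are easier to standardise if recall proves too variable. Unlike most drugs, the effect can fade within ten minutes, so run three short blocks with one-minute boosters. Don't count on these as repeat doses, though: over repeated choices without feedback, they may restore the sadness while its effect on choices shrinks. Put the 30 or so pairs nearest indifference in the first block, and the remainder and most comprehension checks later.

Rate sadness, anxiety and arousal at baseline and around each block. You can't blind participants, so automate the instructions, keep the assistant unaware of condition, and ask afterwards what they thought you were testing. Finish with the heat, a cheerful clip and a check that they've recovered.

Preregister a mixed logistic model predicting gamble choice from mood, probability, intensities and session, keeping people whose mood didn't shift, as in intention to treat. Make the first-block mood contrast primary. It's uncertain whether pain choices show this decline, so check with a mood by block interaction, rotating a few informative pairs through the blocks across participants. Also collect expected unpleasantness ratings after induction, to help separate dreading the pain more from a changed attitude to risk.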